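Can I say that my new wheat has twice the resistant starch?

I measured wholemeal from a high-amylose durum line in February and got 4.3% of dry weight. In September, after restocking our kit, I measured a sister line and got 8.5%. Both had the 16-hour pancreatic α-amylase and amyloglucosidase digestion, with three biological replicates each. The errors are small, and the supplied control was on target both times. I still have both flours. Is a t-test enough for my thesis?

No, because those numbers may not even give the right order. Restocking may have changed your α-amylase lot, which can by itself double a wheat wholemeal result despite identical labelled activity. Kit controls and purified starch can stay flat throughout, and a t-test cannot separate line from lot.

Check the lot numbers on the enzyme bottles. Then rerun both lines together on one lot, with matching milling, all three biological replicates and dry-weight correction. Include stored normal and high-amylose reference wholemeals as well as the supplied control.

Next, repeat everything with a second lot, changing no other reagent. This matters because each flour can shift by a different factor, so a nearly twofold lead can shrink to almost nothing. For the same reason, don't rescale February's value using a factor from another flour.

Calculate the ratio between lines, with its confidence interval, for each lot. Write "twice" only if both support it. Otherwise, give both ratios and keep to their shared conclusion. Little is known about how often lots disagree, and this check won't identify which is accurate.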